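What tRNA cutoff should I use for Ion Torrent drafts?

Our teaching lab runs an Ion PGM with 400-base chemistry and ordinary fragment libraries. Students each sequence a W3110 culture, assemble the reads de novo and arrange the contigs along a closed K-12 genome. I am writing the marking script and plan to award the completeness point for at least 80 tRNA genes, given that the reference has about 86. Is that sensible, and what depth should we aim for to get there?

Best answer: Your drafts are built from single reads a few hundred bases long, with no mate to anchor them across a repeat. When the assembler meets a repeat longer than a read, it ends the contig. The repeated locus may then be omitted altogether, or left on a scrap that the ordering step throws away. This follows from read length, so it applies to Ion Torrent as it does to 454.

Many tRNA genes lie in just such places. Contig-breaking tandem arrays tend to disappear completely, without leaving a copy of each gene, and most tRNAs in rRNA operons go too. Expect to lose something like half. A cutoff of 80 would fail careful students, and extra depth would not rescue them.

I would build the cutoff this way.

1. Run your tRNA predictor on the closed genome to get a comparable total.
2. Mark the genes in rRNA operons and in repetitive arrays at least about as long as your trimmed reads. Subtract all of them, with no representative retained. A few may turn up anyway.
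3. Look at where your contigs actually stop, and correct the marked list accordingly.
4. Process several assemblies you trust exactly as the students will, and centre the pass range on the median. Fix in advance whether the script reads every contig or just the arranged sequence.
5. When a submission falls outside the range, align it to the reference. Gaps at repeats where everyone's contigs break are normal, but a lone tRNA gone from unique sequence merits a closer look.

For K-12 with unpaired 454 reads and Newbler, the starting figure is 46, with an unvalidated window of 39–53. Your instrument and assembler may shift that, so step 4 matters.

Assess depth from contig number. Do not take full length or a normal coding gene count as evidence that the tRNAs are all there. For nearly all 86, you need reads that span the repeats.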